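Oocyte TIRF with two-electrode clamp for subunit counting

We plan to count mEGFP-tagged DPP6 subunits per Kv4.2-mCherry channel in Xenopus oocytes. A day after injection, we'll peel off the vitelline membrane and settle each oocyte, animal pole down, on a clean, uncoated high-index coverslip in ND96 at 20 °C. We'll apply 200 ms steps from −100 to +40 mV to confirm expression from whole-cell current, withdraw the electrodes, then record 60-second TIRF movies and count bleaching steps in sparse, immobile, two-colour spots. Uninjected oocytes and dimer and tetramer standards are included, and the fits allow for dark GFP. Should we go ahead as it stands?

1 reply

The first thing to settle is whether one oocyte can be sparse enough for counting and still give a measurable current. An oocyte has several million square micrometres of surface, so one channel every few square micrometres means roughly a million channels. At a fraction of a picoamp each, that should give a peak on the order of a hundred nanoamps or more. Holding at −100 mV relieves Kv4.2 inactivation, and the fast transient should be recognisable against your uninjected cells.

Could the clamping disturb what you then image? A peeled oocyte is fragile, but yours will already be resting on clean glass, where the bare membrane sticks, and the electrodes enter about a millimetre above the evanescent field. Brief depolarisations move voltage sensors and gates, with no obvious route to stripping off a membrane-spanning partner or bleaching its tag. A cell that tears on withdrawal will leak visibly, costing you an oocyte without quietly biasing the counts.

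The pigment might look like a reason to turn the cell over. However, TIRF excites only the first hundred nanometres or so, and the pigment granules lie mostly deeper, where they help screen yolk autofluorescence. Animal pole down is therefore sensible. Microvilli will make spot brightness uneven, but you are counting steps within each spot, and the standards face the same geometry.

The issue most specific to DPP6 is that it can reach the surface and dimerise without Kv4.2, so counting every green spot would inflate the twos. Requiring an immobile red partner largely removes that population, and low density keeps chance overlap small. Dark mCherry mostly loses you usable spots, while dark GFP is already in the fit, with dimer and tetramer standards to show that two and four can be told apart.

Yes, go ahead as it stands. I am fairly confident this will give interpretable counts of DPP6 per channel under your expression conditions.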